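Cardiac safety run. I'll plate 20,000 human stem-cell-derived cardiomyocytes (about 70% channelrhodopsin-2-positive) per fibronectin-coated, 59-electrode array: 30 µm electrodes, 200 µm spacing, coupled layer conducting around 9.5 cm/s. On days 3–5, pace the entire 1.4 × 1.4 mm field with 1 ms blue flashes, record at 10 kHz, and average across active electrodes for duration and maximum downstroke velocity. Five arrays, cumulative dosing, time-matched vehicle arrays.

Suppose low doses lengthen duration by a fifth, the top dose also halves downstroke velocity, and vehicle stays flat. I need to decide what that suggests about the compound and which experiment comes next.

About 30% of cells lack the channel and must be driven by neighbours. Could their lag smear the averaged downstroke? At 9.5 cm/s, excitation travels 95 µm per millisecond. With 70% positive cells mixed through a coupled layer, a negative cell will usually touch a positive one, so the lag over 20–50 µm is roughly 0.2–0.5 ms. Electrotonic coupling pulls them together further, and each electrode already samples several cells. Substantial delays would need negative patches hundreds of micrometres wide, which are unlikely at this fraction. The small lag is also present in each array's own baseline, so it is a poor explanation for a halving.

Flat vehicle arrays argue against drift during cumulative dosing, and fixed-rate pacing removes beating rate as the cause of the longer duration.

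A 20% prolongation at low doses indicates delayed repolarisation, most likely from block of hERG (IKr). The halved downstroke at the top dose indicates reduced fast depolarising current, most likely Nav1.5. The separation in dose suggests that repolarisation is the more sensitive target.

The working conclusion is a probable hERG blocker with additional sodium channel inhibition at higher concentration, carrying a risk of QT prolongation and, at high exposure, slowed conduction. Next, run voltage-clamp concentration-response curves on hERG and Nav1.5, including use dependence for the latter, and compare the IC50 values with the expected free plasma concentration.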